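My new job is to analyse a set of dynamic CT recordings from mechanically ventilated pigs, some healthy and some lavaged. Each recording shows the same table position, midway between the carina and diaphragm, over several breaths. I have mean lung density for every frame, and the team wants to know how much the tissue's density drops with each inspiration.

Simple subtraction compares different tissue, because inspiration pushes lung caudally. At this level, pig lung gets denser towards the hila by around 3 HU/mm, so the incoming tissue conceals some of the drop, perhaps 5–15 HU. I need tissue change = observed change − g × d, where changes are inspiration minus expiration, g is the cranial density gradient and d is caudal displacement. Having neither, I will call my fixed-plane fall probably conservative. Other labs report mixed findings, so I will request three simultaneous adjacent slices during ventilation to check the gradient.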